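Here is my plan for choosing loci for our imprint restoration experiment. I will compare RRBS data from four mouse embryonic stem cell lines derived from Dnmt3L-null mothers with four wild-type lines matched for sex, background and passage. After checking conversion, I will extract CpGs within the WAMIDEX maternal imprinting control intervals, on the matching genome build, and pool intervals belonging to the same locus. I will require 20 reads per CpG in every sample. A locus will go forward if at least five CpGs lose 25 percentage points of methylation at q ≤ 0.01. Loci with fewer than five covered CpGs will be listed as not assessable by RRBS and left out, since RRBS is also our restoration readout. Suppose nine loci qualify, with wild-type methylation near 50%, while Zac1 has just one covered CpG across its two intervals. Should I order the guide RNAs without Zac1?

Your nine loci look well supported. Wild-type methylation near 50% is what one methylated parental allele should give, so imprint erosion in culture has not spoiled the comparison there. Matching deals with sex, background and passage, and you are checking conversion. Requiring a large loss at five CpGs with four lines per group also makes chance an unlikely explanation.

Leaving out a locus that your readout cannot measure is sensible too. But does one covered CpG show that RRBS cannot measure Zac1? That count depends on where the intervals were drawn as well as on what was sequenced. The Zac1 control region is a CpG island at the promoter, just the kind of sequence that MspI digestion and size selection enrich. A read from such an island usually carries several CpGs at nearly the same depth, so a solitary well-covered site is odd.

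The island could have awkwardly spaced restriction sites, or one weak library could pull neighbouring CpGs below 20 reads. In either case your exclusion would stand under your rule. However, the two catalogue intervals might be very short, or mark the edges of the region while missing its centre. Using the right genome build would not correct that, and pooling the intervals would not include the DNA between them. You could then have many well-covered, demethylated CpGs already in your files, and discard a good restoration target while wrongly reporting that RRBS cannot assess it.

I cannot tell which explanation holds from the count alone, but finding out should take under an hour and no new material. Display the two intervals beside the Zac1 island, also annotated as Plagl1, with unfiltered coverage from all eight samples. Fix the boundaries from the known germline methylated region before viewing group differences, so that the result does not choose them for you.

Keep the nine, and send the order after that look. Include Zac1 if the properly bounded region passes your existing thresholds, and otherwise order without it.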